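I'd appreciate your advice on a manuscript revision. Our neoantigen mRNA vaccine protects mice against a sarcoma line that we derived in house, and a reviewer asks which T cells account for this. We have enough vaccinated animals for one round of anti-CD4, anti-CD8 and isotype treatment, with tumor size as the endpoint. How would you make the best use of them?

Before spending those mice, stain your sarcoma with both depleting clones. Use the challenge batch and an untreated animal's tumor, excluding infiltrating lymphocytes. Its origin doesn't guarantee that it lacks CD4 or CD8, and an antibody that slows the tumor directly can disguise lost immunity, even beside an isotype group.

If nothing stains, go ahead, adding matching unvaccinated groups. If a target is present, use your animals as donors instead. Isolate their T cells by negative selection, transfer them with or without that subset, and challenge the naive recipients without giving antibody.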